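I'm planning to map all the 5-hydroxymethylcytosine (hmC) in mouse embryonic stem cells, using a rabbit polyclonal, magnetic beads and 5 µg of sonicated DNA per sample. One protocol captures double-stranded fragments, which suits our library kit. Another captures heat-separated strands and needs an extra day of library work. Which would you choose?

Best answer: You want all of something, and the first protocol leaves it in several forms. A reagent that needs a feature of some forms will silently skip the others. Neuropathologists meet this with amyloid dyes that stain one prion variant's plaques yet miss another's cores, possibly owing to a different fold.

Your variants are CpGs where hmC faces C, methylcytosine (mC) or hmC. Regions dominated by a poorly recognised pairing would become false valleys in your map.

One polyclonal does discriminate on short duplexes: it binds hmC/mC and hmC/hmC, but hardly any hmC/C even at high concentration. It hardly binds mC/mC either, so "no mC cross-reactivity" won't clear yours. Spend the extra day. Denature completely before adding antibody, and run an IgG control. You'll lose the pairing information, and this bias with it.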